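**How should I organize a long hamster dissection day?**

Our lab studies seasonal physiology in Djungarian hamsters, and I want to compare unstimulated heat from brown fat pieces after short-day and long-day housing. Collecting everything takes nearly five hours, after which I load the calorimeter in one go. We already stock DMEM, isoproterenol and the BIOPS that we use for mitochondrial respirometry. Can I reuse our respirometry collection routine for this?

If that routine means BIOPS on ice, save it for respirometry. Resting heat from intact tissue probably depends on signaling and fuel supply as well as sound mitochondria. Mouse brown fat stored that way gives only about half its normal basal heat, even once it is back in warm medium. It still reaches normal output with isoproterenol, so that familiar viability test misses the problem.

Drop each piece straight into high-glucose DMEM with HEPES, stabilized glutamine and 1% bovine serum albumin, maintained at 37 °C. Load within six hours, and alternate photoperiod groups as you dissect. Mouse brown fat stays close to fresh output under those conditions. Don't assume that room temperature works too, as it is untested.

Hamster tissue needs its own check. For each photoperiod, run pieces collected five hours earlier alongside comparable pieces cut at the last moment. Match total fill volumes, equilibrate for about 45 minutes, and subtract medium blanks. Divide held by fresh basal heat per gram, and look for a narrow confidence interval around one before trusting the seasonal comparison.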